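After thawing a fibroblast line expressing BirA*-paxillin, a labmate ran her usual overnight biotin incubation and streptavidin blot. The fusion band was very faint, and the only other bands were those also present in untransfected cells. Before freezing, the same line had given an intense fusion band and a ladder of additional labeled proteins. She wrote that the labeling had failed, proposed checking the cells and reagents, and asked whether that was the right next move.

Most people would first check fusion expression and make fresh biotin medium, and that is the right course here. A faint fusion calls for a different reading when the bait is inherently hard to biotinylate, in which case it can remain pale while its neighbors are strongly labeled. This very fusion labeled itself intensely before freezing, which rules that explanation out. The neighboring bands have disappeared too, as expected of a general labeling failure.

She should probe the lysate with an antibody against the tag to see whether full-length fusion is still present, and stain cells to confirm that it reaches focal adhesions. If expression has fallen, she should thaw an earlier vial or reselect the line.

If expression is normal, she should repeat the incubation with fresh biotin, alongside a ligase-only line known to work. Failure in both lines points toward shared reagents or conditions. Failure only in the paxillin line points toward the activity of its ligase. She can resume the experiment once the fusion and its neighbors are again labeled above background.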